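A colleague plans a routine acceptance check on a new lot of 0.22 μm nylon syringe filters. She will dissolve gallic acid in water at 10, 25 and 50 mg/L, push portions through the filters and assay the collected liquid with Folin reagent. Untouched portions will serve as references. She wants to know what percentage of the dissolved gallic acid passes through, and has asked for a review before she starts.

Filtering and then adding Folin reagent is the usual order, and its weakness is that anything removed by the filter never gets to react. That matters when the result is meant to describe a cloudy juice. Sea buckthorn extracts handled this way read some 20 to 33% lower than when the finished reaction mixture is filtered.

Here, however, the concentration in the filtrate is exactly the quantity wanted. Any gallic acid left on the membrane ought to be missing from the reading. Reacting first would test the passage of the blue reaction product and leave her question unanswered.

She should proceed as follows.

1. Prepare the three solutions fresh, make sure they are fully dissolved and reserve an unfiltered portion of each.
2. Pass 5 mL of each through a new filter, using three filters per concentration. Keep the flow similar and collect the whole filtrate, since recovery may depend on the volume passed.
3. Pass water through another filter to check whether the membrane releases anything that reacts.
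4. Mix 1 mL of each filtrate, reference, standard or blank with 5 mL of tenfold diluted Folin reagent. After 5 min, add 4 mL of 7.5% sodium carbonate and leave for 60 min at room temperature.
5. Read at 760 nm and convert the blank-corrected absorbances to concentrations. The calibration standards should remain unfiltered, because filtering them could cancel the very loss she is measuring.
6. Calculate percentage passage as 100 × filtrate concentration ÷ reference concentration.
7. Report the mean and spread at each concentration, together with the solvent, volume and filter lot.

Her solutions contain no pulp, and the references tell her what entered each filter, so the comparison answers her question directly. The plan is approved with filtration ahead of the reaction, as she proposed.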